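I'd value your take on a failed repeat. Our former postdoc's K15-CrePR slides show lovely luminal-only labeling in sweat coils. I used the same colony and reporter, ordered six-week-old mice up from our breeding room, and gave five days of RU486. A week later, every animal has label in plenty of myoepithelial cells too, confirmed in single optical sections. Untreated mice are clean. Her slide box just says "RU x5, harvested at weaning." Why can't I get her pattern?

My best bet is age at induction. If she harvested at weaning, her five doses went in before about three weeks of age, whereas yours started at six weeks. The K15 transgene appears to lose specificity as the gland matures, marking luminal cells in young pups but both layers in adults. That may not hold in every colony, so check it in yours as below. Your clean untreated mice argue against leak, and single optical sections make overlap unlikely.

The second candidate is effective dose. Her label gives no amount or route, and topical treatment or dosing through the mother could have delivered much less, recombining only the highest-expressing cells. Luminal cells becoming myoepithelial is a distant third, as that would be a lot of conversion in one week in uninjured glands.

Ask her for the ages, dose, route and vehicle, or look in her notebook and the animal records, where birth and procedure dates should survive. Then run pups and six-week-olds side by side with the same RU486 batch, route and dose per gram, piloting it for pup tolerance. Without her dates, I'd dose on postnatal days 5 to 9, since specificity is uncertain in older pups, and harvest at day 22, giving the adults the same 13-day chase. Use at least three mice per group, and add adults given about a fifth of your usual amount. Simply shortening adult treatment is unlikely to help, as even two days can label myoepithelium. Stain for K8 and SMA or p63, and score the percentage of each layer labeled. Recount her slides the same way, since sparse labeling can look more specific than it is.

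If only the pups are luminal-specific, it's age, and you should try a lower dose on days 5 to 9 before abandoning that idea if neither group is. If low-dose adults come out clean, simply titrate down.

For adult experiments, label on days 5 to 9 and chase to six weeks without further RU486, checking a few animals first to confirm the label has stayed luminal. If induction must happen in adults, move to K8-CreER or K18-CreER and validate it with a short chase.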